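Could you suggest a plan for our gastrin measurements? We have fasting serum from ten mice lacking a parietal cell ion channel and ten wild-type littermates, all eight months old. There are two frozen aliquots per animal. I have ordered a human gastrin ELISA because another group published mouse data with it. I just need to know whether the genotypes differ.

Most people would run the plate, check the standard curve and compare genotypes. However, even a published human kit can read truly elevated mouse gastrin as normal. Alongside spikes and dilutions, which cannot establish that it detects the mouse hormone, run sera from several established hypergastrinaemic mice, such as acid-deficient mutants, and their matched controls. Read those first. If the expected gap is missing or badly compressed, draw no conclusion and send your second aliquots for a mouse-validated radioimmunoassay. The problem is only thinly documented, and this comparison shows whether your kit has it.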